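Does failure to bind an artificial surface mean failure to bind a cell? A sugar-binding protein can recognise a sugar on one synthetic carrier and miss it on another, possibly because access differs. A negative result may thus describe only one presentation, and should be checked on natural material.

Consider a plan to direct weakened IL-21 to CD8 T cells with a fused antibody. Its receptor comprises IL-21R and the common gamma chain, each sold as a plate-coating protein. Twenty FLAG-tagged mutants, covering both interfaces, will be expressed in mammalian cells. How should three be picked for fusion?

Like a sugar on a carrier, one chain on plastic is out of context, and here an entire binding partner is missing too. A mutant could fail on the plate while holding on to cells through the other chain, so its need for an anchor would be overestimated. With IL-12, such a mutant gains almost nothing from targeting, probably because it is already captured. For IL-21 this is only a suspicion.

Prioritise mutants that have lost binding to cells bearing the complete receptor. Stain through the tag, without targeting antibody, over a range that saturates wild type, and subtract receptor-negative background. Pick poor binders that still signal at high concentrations. Settle the matter by comparing the EC50 values of targeted and irrelevant-antibody fusions on cells with and without CD8.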